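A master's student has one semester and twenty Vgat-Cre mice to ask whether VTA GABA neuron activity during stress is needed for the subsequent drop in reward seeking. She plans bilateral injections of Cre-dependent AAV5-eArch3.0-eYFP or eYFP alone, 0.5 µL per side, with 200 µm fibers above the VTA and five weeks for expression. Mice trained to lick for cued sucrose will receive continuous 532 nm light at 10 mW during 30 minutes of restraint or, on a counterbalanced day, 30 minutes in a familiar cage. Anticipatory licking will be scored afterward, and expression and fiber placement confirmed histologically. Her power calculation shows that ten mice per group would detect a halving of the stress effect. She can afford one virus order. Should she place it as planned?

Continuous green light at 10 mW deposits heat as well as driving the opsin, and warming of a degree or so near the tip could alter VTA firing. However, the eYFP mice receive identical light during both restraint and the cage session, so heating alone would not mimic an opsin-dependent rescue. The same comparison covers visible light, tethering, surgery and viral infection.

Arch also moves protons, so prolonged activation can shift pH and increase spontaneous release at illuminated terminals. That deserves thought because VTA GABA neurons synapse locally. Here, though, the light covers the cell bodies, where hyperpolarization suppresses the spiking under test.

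A test of necessity requires that suppression to last as long as the stress. If firing returned early, the neurons would be active through most of restraint, and an unchanged drop in licking would wrongly suggest that they were dispensable. Neither the eYFP group nor histology would expose that failure.

The design reveals this vulnerability, but it cannot reveal how long any opsin works. That had to be tested experimentally in these cells, and the evidence is still limited. In awake mice, eArch3.0 inhibition of VTA GABA neurons can wane within about a minute, whereas eNpHR3.0 can remain effective for 30 minutes at around 10 mW. The cause is unsettled and results are mixed across labs, so she needs to verify persistence in her own preparation.

She should change the order to Cre-dependent AAV5-eNpHR3.0-eYFP with its eYFP control, keeping 0.5 µL per side, five weeks of expression and continuous 532 nm light at 10 mW. This also removes the concern about pumping protons at local terminals. Two of the opsin mice should receive optrodes, so that before behavioral testing she can follow firing through a full half hour of light. A negative behavioral result will be informative only if suppression at the end is about as deep as at the start.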